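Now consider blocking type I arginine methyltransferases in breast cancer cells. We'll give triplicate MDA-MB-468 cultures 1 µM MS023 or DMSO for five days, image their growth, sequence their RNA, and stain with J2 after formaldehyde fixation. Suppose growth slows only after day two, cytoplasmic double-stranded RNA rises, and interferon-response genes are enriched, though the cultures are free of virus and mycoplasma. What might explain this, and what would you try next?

Start with what MS023 removes. Type I PRMTs, chiefly PRMT1, asymmetrically methylate many RNA-binding and splicing proteins. Existing marks fade as proteins turn over and cells divide, so effects should take days. Faulty splicing can then leave introns in transcripts, and inverted Alu repeats within them can fold into duplexes. Most such RNA stays in the nucleus or is degraded, but the fraction that reaches the cytoplasm and escapes ADAR1 editing can activate MDA5, RIG-I or PKR.

Could nonspecific injury produce the same picture? It would need to be substantial enough to slow growth and alter RNA handling, yet leave the first two days untouched. That makes acute toxicity unlikely, particularly at a dose ordinarily used for this inhibitor. Slower off-target effects remain possible, but the delay fits loss of methylation well.

The RNA's origin is less certain. J2 recognizes duplexes regardless of source, and mitochondrial double-stranded RNA also looks cytoplasmic after fixation. It could contribute appreciably, changing the proposed source without undoing the finding. Poly(A) selection would also leave behind some of the relevant transcripts, so use rRNA-depleted libraries.

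The likeliest explanation is viral mimicry: PRMT inhibition causes the cells' own double-stranded RNA, probably from mis-spliced transcripts, to accumulate and trigger an interferon response. Next, I would run a time course of asymmetric dimethylarginine loss, J2 signal and interferon genes, comparing the inactive analogue MS094 and PRMT1 knockdown. Confirm that RNase III removes the staining, co-stain mitochondria, and sequence J2 pull-downs alongside an analysis of intron retention. Then knock out MAVS and PKR, with STING as a test for DNA-driven signalling. Loss of the interferon response would identify the pathway, while restored growth would show that sensing actually causes the slowdown, which your present data leave open.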